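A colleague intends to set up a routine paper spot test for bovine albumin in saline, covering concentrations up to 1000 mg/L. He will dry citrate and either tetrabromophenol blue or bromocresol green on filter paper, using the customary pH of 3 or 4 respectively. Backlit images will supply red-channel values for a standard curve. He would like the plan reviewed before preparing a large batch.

Move the buffer up one pH unit before making the batch. Tetrabromophenol blue at pH 4 and bromocresol green at pH 5 give calibrations two to three times steeper than the customary settings.

Citrate strength matters too, since an excess flattens the response. Buffered samples can read falsely high and would need their own tuning, but his are plain saline.

He should prepare either 2.5 mM bromocresol green in 10 mM citrate at pH 5, or 5–10 mM tetrabromophenol blue with separately deposited 250 mM citrate at pH 4.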